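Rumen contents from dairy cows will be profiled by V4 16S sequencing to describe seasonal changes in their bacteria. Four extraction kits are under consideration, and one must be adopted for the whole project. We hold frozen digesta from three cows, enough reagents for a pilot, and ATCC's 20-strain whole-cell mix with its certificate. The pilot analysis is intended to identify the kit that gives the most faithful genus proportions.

The customary choice is the kit that best matches one mock's certificate, but this can reward a bias that happens to cancel a peculiarity of that product. Our mix can overstate Bacillus about fivefold across otherwise reliable kits, although tough cell walls would suggest a deficit.

Each kit will therefore also extract a gut-like whole-cell mock from another manufacturer. Both mocks, blanks and each cow's unpooled digesta will be run in duplicate, with matching DNA standards added at PCR.

For each strain, the target share will be its cell fraction multiplied by its 16S copy number, divided by the total across strains. We will score genera by fold error and profiles by Bray-Curtis dissimilarity.

If all four kits grossly distort one mock alike and recover the other within about threefold, only the latter will determine accuracy rankings. Both will be reported. Blank contamination and handling will also count, and cows should differ far more than kits.

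These tolerances have limited support outside stool work, so we will check any anomaly with qPCR and a fresh lot.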